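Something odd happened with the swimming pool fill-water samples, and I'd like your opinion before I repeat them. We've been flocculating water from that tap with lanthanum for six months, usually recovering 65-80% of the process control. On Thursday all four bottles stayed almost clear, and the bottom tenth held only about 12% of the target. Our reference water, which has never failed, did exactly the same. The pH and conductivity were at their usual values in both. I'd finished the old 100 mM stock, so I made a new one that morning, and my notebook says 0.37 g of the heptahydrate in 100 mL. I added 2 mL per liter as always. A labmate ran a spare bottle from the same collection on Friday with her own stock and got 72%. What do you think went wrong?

Going by your notebook, the new stock is ten times too dilute. Lanthanum chloride heptahydrate is about 371 g/mol, so 100 mL of 100 mM needs 3.71 g. Your 0.37 g made 10 mM, and 2 mL per liter gave 0.02 mM instead of 0.2 mM.

That fits everything you saw. Finding 12% of the target in the bottom tenth means essentially nothing settled, the reference water failed with the same stock, and your labmate got normal recovery with hers.

Make a fresh stock with 3.71 g in a final volume of 100 mL and dose at 2 mL per liter as usual. Run one bottle of reference water first, and once you see normal floc, go ahead with the repeats and expect your usual 65 to 80%. Treat Thursday's results as invalid, discard or relabel the weak stock, and check whether anything else was dosed from it. Writing the required mass on the new bottle will help the next time it runs out.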